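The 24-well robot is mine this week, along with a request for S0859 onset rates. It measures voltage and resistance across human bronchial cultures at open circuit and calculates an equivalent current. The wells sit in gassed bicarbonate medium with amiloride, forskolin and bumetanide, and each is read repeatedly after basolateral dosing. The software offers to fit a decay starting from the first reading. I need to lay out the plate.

These are the same cells as in an Ussing chamber, so I should expect S0859's fleeting upswing, probably calcium-activated chloride secretion. Sparse readings could disguise it as slow onset.

I will reserve CFTR-blocked wells, read them frequently, and drop the time points their upswing covers from my test fits. Their response is safe to subtract, approximately, only if it ends at baseline. If it ends lower, I would be taking away true inhibition. Another column gets apical CaCCinh-A01, which I will adopt only if the upswing goes and the forskolin response stays.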